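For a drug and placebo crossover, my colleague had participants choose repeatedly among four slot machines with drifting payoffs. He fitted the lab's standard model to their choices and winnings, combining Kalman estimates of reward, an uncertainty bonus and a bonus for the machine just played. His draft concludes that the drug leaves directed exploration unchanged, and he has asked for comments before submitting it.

Refit with a decaying trace of the entire choice history, and let the drug change both its weight and its update rate. Players repeat choices from several trials back, and those machines have low uncertainty. The present model can mistake this for avoiding the unknown, so weaker perseveration under the drug could disguise reduced exploration.

Initialise the traces at zero each session. Following every play, apply H ← H + α(c − H) to all machines, where c is 1 for the one played and 0 otherwise. The next choice is a softmax over β(μ + φU + ρH), with μ the expected reward and U the exploration bonus. Estimate hierarchical drug shifts in β, φ, ρ and probit α.

Also try defining U as how many distinct alternatives have been played since that machine, which can rival Kalman uncertainty. Cross-validate all four pairings of repetition and exploration terms in each condition.

Better fit from the trace is well supported, whereas masking rests on exploratory evidence, so his conclusion may survive. He should show each model's φ shift and verify that simulated changes in ρ or α alone do not create one.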